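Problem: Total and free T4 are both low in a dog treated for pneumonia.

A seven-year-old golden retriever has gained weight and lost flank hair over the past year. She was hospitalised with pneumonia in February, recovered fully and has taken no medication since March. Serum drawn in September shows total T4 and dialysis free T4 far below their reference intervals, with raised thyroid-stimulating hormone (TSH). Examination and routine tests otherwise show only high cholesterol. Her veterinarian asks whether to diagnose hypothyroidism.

Diagnose hypothyroidism and begin levothyroxine with the usual monitoring. Markedly low total and free T4, raised TSH and compatible signs all support the ordinary reading.

Two low values can mislead when blood is taken during another illness. In sick euthyroid dogs whose total T4 has fallen, dialysis free T4 may remain normal in nearly all or in only about four in ten. Reports disagree for reasons not yet identified, measurement conditions can make a large difference, and figures covering all sick dogs are too reassuring. With such a sample, you would check the laboratory's own results for sick dogs with low total T4 and repeat the panel after recovery, two to four weeks after discharge.

This dog's blood was drawn about seven months after her pneumonia, with no sign of another disease and no recent drugs. It already is the recovery sample, so there is no reason to wait for another or to request figures for sick dogs. Record these values as her baseline, then assess her T4 and clinical response at the routine treatment check.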